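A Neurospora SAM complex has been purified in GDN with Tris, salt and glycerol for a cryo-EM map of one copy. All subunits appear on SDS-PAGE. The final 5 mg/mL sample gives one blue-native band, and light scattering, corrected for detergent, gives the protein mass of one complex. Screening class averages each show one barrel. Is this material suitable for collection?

Yes. Extraction frees barrels to tumble, and when their exposed edge strands meet, they can form inverted pairs. That would produce a doubled protein mass, a slower native band and classes with two barrels, and would justify 200 mM arginine from solubilization through affinity elution. Here the concentrated sample has the mass of one complex, and the gel and images agree. It follows that there is no appreciable pairing for an additive to suppress. Keep the existing buffers, freeze grids and collect as usual.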